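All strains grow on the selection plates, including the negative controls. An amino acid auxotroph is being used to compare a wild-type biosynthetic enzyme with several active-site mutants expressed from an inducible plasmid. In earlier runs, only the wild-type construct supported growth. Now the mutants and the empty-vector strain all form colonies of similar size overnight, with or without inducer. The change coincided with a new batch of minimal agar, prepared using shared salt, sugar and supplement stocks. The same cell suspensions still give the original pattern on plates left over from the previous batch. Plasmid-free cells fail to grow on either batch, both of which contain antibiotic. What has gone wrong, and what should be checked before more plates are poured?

The new agar almost certainly contains the amino acid you are selecting for. The old plates clear the cells, and the plasmid-free control suggests the antibiotic works. The likeliest source is a wrong or contaminated supplement, such as casamino acids or the wrong dropout mix, followed by contaminated sugar or salts, then nutrient agar used in place of plain agar.

Set the batch aside and check the following:

- Review the labels and recipe with whoever poured it, which may settle things in minutes.
- Make minimal liquid medium from fresh components, then swap in one suspect stock per tube. Inoculate with twice-washed empty-vector cells at about OD600 0.001. Growth in one to two days identifies the source.
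- Include an all-fresh tube, which should stay clear, and tubes with all the suspect stocks or the added amino acid, which should grow.
- If the stocks pass, test the agar powder, water and glassware in a few small pours.

If time matters more than the culprit, remake everything and keep dedicated aliquots. Either way, test a pilot plate with wild type and empty vector before pouring the rest, repeat any comparisons made on the bad batch, and warn others using those stocks.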